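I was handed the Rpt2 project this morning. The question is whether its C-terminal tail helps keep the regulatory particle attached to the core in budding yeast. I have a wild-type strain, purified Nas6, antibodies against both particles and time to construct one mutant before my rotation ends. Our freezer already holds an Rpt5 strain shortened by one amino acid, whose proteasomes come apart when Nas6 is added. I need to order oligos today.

Copying the Rpt5 design is tempting, since it displaces the terminal carboxylate. In Rpt2, though, that change gives no detectable dissociation with Nas6, and I could wrongly dismiss a tail that contributes. I will remove the last three residues, the complete HbYX motif. I needn't worry about material, because such cells live and retain enough 26S. I'll blot native gels of mutant and wild-type extracts in ATP, with and without Nas6, watching for fewer doubly capped particles and more free regulatory particle. I should expect a subtler response than Rpt5 gives.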